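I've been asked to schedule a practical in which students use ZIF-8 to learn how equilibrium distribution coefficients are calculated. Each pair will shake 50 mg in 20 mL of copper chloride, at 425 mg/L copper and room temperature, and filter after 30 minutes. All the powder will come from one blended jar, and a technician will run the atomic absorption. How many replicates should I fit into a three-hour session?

Variation between syntheses would be the usual reason to add replicates, but one blended jar removes that.

What bothers me is that the timetable treats a short exposure as the final state of a solid that may be changing in the liquid. A material that rearranges can lose its hold on what it first collected. Every replicate stopped at the same minute catches the same passing stage, so their agreement says nothing about where things end.

Here ZIF-8 can take up copper quickly and then give some back, probably because the binding is weak and the framework collapses. The students would have too much copper on the solid and too little in the water. Both errors inflate the coefficient, and the whole class could agree on a value several times too large.

So I can't treat 30 minutes as equilibrium, or even as a cautious estimate: settled uptake can be 20–25% lower, even with sorbent to spare. Results differ between laboratories, so I'll check our jar before fixing the timetable. I'll run triplicates at 5, 10, 20, 30, 45, 60, 75, 90 and 120 minutes, then 6 and 24 hours, filtering promptly. If dissolved copper dips and then climbs by more than the scatter, that is release. The class contact time must fall where several successive late points agree. If that allows 90 minutes, each pair can shake three tubes side by side in a single round. If it takes longer than the session allows, I'll start their tubes beforehand.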